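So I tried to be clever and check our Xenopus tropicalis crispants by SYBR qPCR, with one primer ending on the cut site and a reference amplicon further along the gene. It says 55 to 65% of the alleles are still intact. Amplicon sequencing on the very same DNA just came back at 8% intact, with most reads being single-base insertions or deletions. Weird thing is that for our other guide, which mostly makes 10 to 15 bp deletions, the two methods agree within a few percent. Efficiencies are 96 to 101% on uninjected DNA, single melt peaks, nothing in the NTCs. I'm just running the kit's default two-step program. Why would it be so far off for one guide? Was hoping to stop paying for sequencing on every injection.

Your qPCR is almost certainly counting single-base indels as intact, so believe the 8%. A primer ending at the cut can still match those alleles perfectly, or have just a terminal mismatch that Taq extends at the usual 60 °C and kit magnesium levels. Deletions of 10 to 15 bp generally remove enough of the binding site to stop priming, which is why your other guide works. Efficiencies on uninjected DNA and single melt peaks don't test this discrimination.

I'd try one round of redesign:

1. Align the primer against your commonest sequenced alleles. Any that match through its 3′ end can't be excluded by changing the cycling or buffer.
2. Order primers extending 3, 4 and 5 bases past the cut, trying both strands, so an indel puts several 3′ bases out of register. Check these against the alleles too, since a run of identical bases can hide the shift.
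3. Run an annealing gradient from about 60 to 68 °C, including primer Tm +4 °C, on uninjected DNA and your 8% sample. Choose the temperature giving the widest Cq gap while wild-type and reference amplification stay efficient. Use a hot-start Taq mix without proofreading, which could otherwise remove the mismatches.
4. Hotter annealing isn't always enough, so also try lower magnesium, which suppresses mismatched priming. Use a magnesium-free Taq buffer with SYBR and 200 µM dNTPs, and titrate MgCl₂ finely around 0.8 to 1.0 mM. The window is narrow and may not carry over to your qPCR, so recheck both efficiencies.
5. Validate with the 8% sample mixed into uninjected DNA at several ratios. At equal input, 8% intact should come up about 3.6 cycles later than uninjected, whereas you're currently seeing less than one. A cloned +1 or −1 allele will show directly how much false signal remains.

If it still reads high, use Sanger sequencing of a roughly 500 bp flanking amplicon with ICE or TIDE and an uninjected control. It's cheap, handles single-base indels well and estimates the frameshift fraction, although it loses accuracy with very complex mosaics.

You can stop deep sequencing every injection. Sequence each new guide once, since its indel pattern is fairly reproducible, then use qPCR wherever the two methods agree. Your deletion guide already qualifies.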